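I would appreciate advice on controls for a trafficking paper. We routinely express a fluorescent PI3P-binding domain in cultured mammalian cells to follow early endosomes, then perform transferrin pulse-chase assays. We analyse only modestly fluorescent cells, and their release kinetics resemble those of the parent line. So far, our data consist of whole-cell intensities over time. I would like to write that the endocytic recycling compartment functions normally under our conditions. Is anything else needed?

Image the compartment itself before making that claim. An expressed PI3P-binding domain can mimic Vps34 inhibition, removing the pericentriolar Rab11a pool without slowing transferrin export. Restricting analysis to modest expression does not guarantee protection.

1. Include untransfected cells, the tag alone, and a binding-dead construct (double C215S for 2xFYVE, or R57Q for PX).
2. Give labelled transferrin for 45 minutes, fix, and acquire confocal volumes of Rab11a, Rab5 and γ-tubulin, using parallel coverslips as necessary.
3. Measure the background-corrected proportion of Rab11a beside the nucleus on the centrosomal side, scoring signal beneath the nucleus separately. Expect roughly half to be juxtanuclear in controls, though cell types may differ.
4. Determine transferrin's three-dimensional Manders overlap with each Rab, and relate all measurements to reporter brightness.
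5. As a positive control, treat untransfected cells with 3 µM VPS34-IN1 for an hour. EEA1 should leave endosomes, and the cluster should scatter, returning about 30 minutes after washout.

Evidence for the probe effect comes from fibroblasts after about two days of expression. Keep your sentence only if your own reporter cells match the unperturbed controls.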